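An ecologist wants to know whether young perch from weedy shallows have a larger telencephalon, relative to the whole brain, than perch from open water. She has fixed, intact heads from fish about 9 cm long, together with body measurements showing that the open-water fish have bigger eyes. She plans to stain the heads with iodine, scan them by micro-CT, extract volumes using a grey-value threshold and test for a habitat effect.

The usual route is to stain intact heads and threshold them, but iodine-laden lenses can distort the values being thresholded.

Transmission is T = Σ w(E) exp(−∫μ(E) dx), where w is the normalised spectrum and μ is attenuation at energy E. A stained lens strips out readily absorbed photons, so −ln T grows less than proportionally with material crossed. Reconstruction assumes proportionality and therefore darkens tissue between the lenses. Brain voxels may fall below threshold, and unequal eyes could mimic a habitat effect. Air and water calibration rescales every voxel alike, leaving this local error.

The remedy is to remove both lenses before staining. Incise each moist eye at the corneal margin, sever the lens's ligament and muscle, and lift it out gently, leaving the eye cup. Keep the skull closed. Stir in 50 mL of aqueous 1% iodine and 2% potassium iodide (w/v) at room temperature, changed daily, for about four days.

The bias is unquantified, so check pilot scans for streaks, penetration and regional shrinkage before comparing habitats.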